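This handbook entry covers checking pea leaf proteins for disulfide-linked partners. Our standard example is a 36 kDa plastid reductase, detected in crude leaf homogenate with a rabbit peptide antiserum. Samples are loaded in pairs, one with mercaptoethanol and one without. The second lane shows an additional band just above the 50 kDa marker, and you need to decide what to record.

Recording a complex now could mistake Rubisco's large subunit for your protein, because its nonspecific signal can rise without reductant.

1. Overlay the blot on its total protein stain, since matching Rubisco's position and shape suggests background.
2. Probe unreduced knockout extract, since a persisting band is off-target. Failing that, try preimmune serum or Rubisco depletion. Reduced controls can miss this background.
3. Record "possibly Rubisco" until identity is established, because real complexes can also run there.

Evidence for this effect is thin, so check each antiserum.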